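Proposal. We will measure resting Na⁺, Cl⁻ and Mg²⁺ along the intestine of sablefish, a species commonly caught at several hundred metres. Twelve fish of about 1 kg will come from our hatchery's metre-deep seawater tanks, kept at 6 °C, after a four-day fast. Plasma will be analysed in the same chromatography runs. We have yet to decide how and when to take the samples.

Review. With a deep-water species, I first ask how the animal reaches the bench, since forceful transport through water can change the fluid inside it. Reeling a fish up hundreds of metres probably drives seawater into the gut, producing a salty anterior segment that mimics progressive absorption.

That requires a sustained drag through the water, and yours will simply be lifted from a shallow tank. There is no ascent to recover from, so immediate sampling is appropriate. Net each fish, take blood promptly, euthanise it and tie off the intestinal segments. Drain them separately, spin out the solids and analyse the fluid with the plasma.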